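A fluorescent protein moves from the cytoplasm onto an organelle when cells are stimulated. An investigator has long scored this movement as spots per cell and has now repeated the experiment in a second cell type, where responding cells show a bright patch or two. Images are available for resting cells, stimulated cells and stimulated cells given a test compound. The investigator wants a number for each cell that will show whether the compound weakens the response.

These images arise as fluorescent molecules leave a diffuse pool and accumulate on a target. Without detector saturation, the signal in puncta is F = N × a × I, where N is their number, a their mean area and I their mean pixel intensity.

If recruitment adds similar, separate objects, a and I stay steady, and N tracks F. If it feeds one or two large patches, N stalls while a and I change. Stimulation still lifts N from zero, so the control works, but halving recruitment may leave N untouched.

The information therefore lies in the other factors. For each cell, sum the punctum areas to obtain A = N × a, making sure that size filters retain large patches. Since I also depends on reporter expression, divide it by the mean intensity C of that cell's remaining cytoplasm, giving R = I/C.

Adopt A and R before examining the compound's effect. When N = 0, A is zero and R is undefined, so report the frequency of such cells. Lower A and R support weaker recruitment at that time, provided viability and organelle clustering are unchanged.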